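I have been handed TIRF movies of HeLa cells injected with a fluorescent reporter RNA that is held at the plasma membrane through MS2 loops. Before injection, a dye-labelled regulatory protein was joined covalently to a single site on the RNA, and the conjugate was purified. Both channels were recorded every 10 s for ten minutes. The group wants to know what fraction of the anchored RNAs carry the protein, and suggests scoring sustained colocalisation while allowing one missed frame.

Two-colour tracks like these arise whenever a labelled protein stays beside an anchored RNA, so I first ask what holds it there. If it were PP7 coat protein on one loop, visits in live cells would last only seconds and recur. Slow frames would then merge different molecules, and I would need sub-second imaging for dwell and visit-based scoring for tethering. Here the link is covalent, so that exchange cannot happen. I will score sustained colocalisation from the start of each movie, bridge single missed frames and allow for bleaching as usual.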